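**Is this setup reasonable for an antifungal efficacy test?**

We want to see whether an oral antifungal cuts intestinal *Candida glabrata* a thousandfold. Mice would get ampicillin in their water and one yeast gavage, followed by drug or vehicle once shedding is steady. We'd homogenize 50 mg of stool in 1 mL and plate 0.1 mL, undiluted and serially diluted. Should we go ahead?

A thousandfold drop has to fit above your detection limit of 200 CFU/g, so you need to start comfortably above 2 × 10⁵ CFU/g. Omitting antibiotics is worth piloting when resident bacteria matter, though persistence varies between labs. But untreated carriage is around 10³ CFU/g in the cecum, and from that level even a tenfold fall would be below your limit. Ampicillin raises the starting burden, which is what you need. Keep it at 1 mg/mL in both arms, confirm baseline counts, and go ahead.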